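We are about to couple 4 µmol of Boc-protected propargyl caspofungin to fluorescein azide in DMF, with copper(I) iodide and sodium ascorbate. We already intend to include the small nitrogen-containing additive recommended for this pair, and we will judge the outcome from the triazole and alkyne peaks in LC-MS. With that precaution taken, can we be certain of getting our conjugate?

You have good grounds to expect product, but no guarantee. The right procedure follows from how the peaks arise.

The triazole peak reflects the coupling rate accumulated over the reaction time. That rate depends on active copper(I), which need not match the amount of copper weighed out. Boc protection does not secure enough activity, because this protected alkyne can give no triazole without a ligand. With 2,2′-bipyridine it couples in good yield. The ligand may keep copper away from the peptide or simply improve a poor catalyst, and neither explanation is proven.

A single vial reflects the ligand and all your local conditions together, and outcomes do differ between labs. To isolate the ligand's contribution, you therefore need a tiny second vial that differs only in lacking it.

Use 0.5 mL of DMF and 8 µmol of azide. Plausible starting amounts are 0.8 µmol each of copper(I) iodide and bipyridine, plus 1.6 µmol of ascorbate. Proceed with bipyridine, and compare both vials by LC-MS after four hours at room temperature.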